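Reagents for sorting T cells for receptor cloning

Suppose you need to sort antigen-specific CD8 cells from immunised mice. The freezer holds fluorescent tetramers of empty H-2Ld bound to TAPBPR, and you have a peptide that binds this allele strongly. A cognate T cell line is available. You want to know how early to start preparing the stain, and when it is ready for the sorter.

1. Load overnight at 4 °C with a tenfold molar excess of peptide. On H-2Dd tetramers, one hour leaves TAPBPR that exhaustive washing won't remove, and half-maximal staining takes about 2.5 times as much reagent. That rests on one peptide, and the timing for H-2Ld is unknown, so verify your batch.
2. Add a tenfold molar excess of biotin for one hour at room temperature to block free streptavidin sites.
3. Wash with 1,000 volumes of PBS on a 100 kDa spin filter to remove released chaperone.
4. Run the retained material on SDS-PAGE beside a no-peptide control. Loss of the TAPBPR band shows bulk removal, and loading only indirectly. If it remains, check the washing and peptide binding.
5. Titrate on the cognate line beside refolded and irrelevant-peptide tetramers, because a gel can't show staining quality.
6. Before pooling specificities, offer a washed sample another high-affinity peptide and confirm that it doesn't stain that peptide's T cells. Traces of TAPBPR could catalyse exchange.

Sort once the batch passes these checks.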